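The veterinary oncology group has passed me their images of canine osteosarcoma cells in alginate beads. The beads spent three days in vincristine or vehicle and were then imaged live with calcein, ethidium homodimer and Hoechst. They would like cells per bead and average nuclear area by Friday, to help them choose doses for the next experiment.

Vincristine disrupts the spindle, so I cannot assume that each treated cell shows one nucleus. A shattered nucleus would be counted several times. A cell with no Hoechst signal would never be counted, and it might be ethidium-negative too. High-dose FDI-6 can hide about half the nuclei in a culture, but I don't know whether vincristine hides any. I'll overlay the channels at every dose, and use nuclear counts only if nearly every body has one nucleus.

Otherwise, I'll outline cells from calcein without nuclear seeds or a roundness filter, add the ethidium-positive dead cells, and list inseparable clumps as colonies. Then I'll detect DNA separately, assign it to bodies, and score each nucleus as intact, fragmented or undetectable.

For each bead they will get total cells, the fragmented fraction and f, the cells without a detectable nucleus divided by all cells. Average area goes next to f because it covers only 1 − f of the population. I'll verify the counts blind by hand, and request a second DNA dye before anyone concludes that DNA is gone.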